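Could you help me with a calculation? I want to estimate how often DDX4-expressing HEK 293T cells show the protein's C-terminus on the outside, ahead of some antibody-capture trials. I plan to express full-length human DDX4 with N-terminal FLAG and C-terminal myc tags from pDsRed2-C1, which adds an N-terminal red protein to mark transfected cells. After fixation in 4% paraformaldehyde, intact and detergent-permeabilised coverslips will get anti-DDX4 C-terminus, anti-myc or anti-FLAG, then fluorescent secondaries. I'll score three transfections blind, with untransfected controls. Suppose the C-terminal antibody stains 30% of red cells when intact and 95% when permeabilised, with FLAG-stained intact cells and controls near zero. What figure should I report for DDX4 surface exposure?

DsRed2 is a bulky partner that forms tetramers, so I first wondered whether it could be sending DDX4 to the surface. However, it carries no signal peptide or membrane anchor, and any clumping it causes should keep the fusion inside the cell. It could plausibly expose DDX4 by damaging cells, but leaky cells would also admit anti-FLAG, and your intact FLAG staining is near zero. Provided FLAG stains well after permeabilisation, that also rules out substantial leakage from fixation. The tag gives you no reason to discount the count.

Report that about 30% of transfected cells show detectable surface exposure of the DDX4 C-terminus. The 95% permeabilised figure shows that the antibody detects nearly every red cell when it has access. Normalising to it gives 30/95, or about 32%, which changes little.

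Give the mean and spread across the three transfections, name the construct, and put the anti-myc result alongside as a second readout of the same end. For planning capture trials, expect roughly three in ten red cells to be candidates.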